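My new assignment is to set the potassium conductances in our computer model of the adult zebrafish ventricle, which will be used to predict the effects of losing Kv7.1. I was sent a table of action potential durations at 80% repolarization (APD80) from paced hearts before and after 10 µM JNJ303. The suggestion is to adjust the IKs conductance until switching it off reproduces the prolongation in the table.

Each difference in this table sums everything the drug did to the heart, plus drift. The proposed fit would assign all of it to IKs. Yet half block of zebrafish Kv7.1/KCNE1 takes more than 100 µM JNJ303, so this prolongation is probably off-target. I could get an excellent fit and then exaggerate the consequences of losing Kv7.1.

I'll ask for raw traces and time-matched controls, then compute APD80 minus the duration at 25% repolarization for every heart. IKs block should widen that gap. I'll also ask whether the drug's effect grows when it is added during steady IKr block, after 30 minutes in 10 µM E4031. I expect JNJ303 to fail both tests.

For calibration I'd rather have recordings with chromanol 293B, which does inhibit the zebrafish channel, put through the same checks. At 100 µM I'd expect roughly a tenth more APD80, and about twice that under E4031. Those sizes rest on little evidence, so we should measure our own. Meanwhile, I'll mark the conductance as undetermined and run predictions across a range.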